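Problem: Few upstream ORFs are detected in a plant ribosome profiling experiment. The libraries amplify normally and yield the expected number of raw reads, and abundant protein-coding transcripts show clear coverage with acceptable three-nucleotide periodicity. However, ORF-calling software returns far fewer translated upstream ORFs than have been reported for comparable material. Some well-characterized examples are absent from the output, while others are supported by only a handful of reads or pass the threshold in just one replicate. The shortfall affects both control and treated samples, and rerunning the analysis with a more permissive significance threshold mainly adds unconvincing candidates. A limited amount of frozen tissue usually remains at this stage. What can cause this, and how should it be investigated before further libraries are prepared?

The likeliest cause is too few usable footprints. Abundant coding sequences look fine at depths that leave short uORFs undetectable, and raw read totals hide the loss. Investigate in this order:

1. Count reads remaining after trimming, rRNA and tRNA removal, and unique mapping. Tens of millions of mapped footprints per sample is a reasonable target. If contaminants dominate, design depletion oligos against the most abundant fragments in these libraries.
2. Check complexity using UMIs or a saturation curve. If distinct footprints are still accumulating, sequence deeper. A plateau calls for new libraries with more input and fewer PCR cycles.
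3. Inspect known uORFs in a genome browser. Good coverage without a call suggests missing 5′ leader annotation, unsuitable length or start codon filters, or incorrect P-site offsets. Correct these, and confirm that the transcripts are expressed.
4. Check phasing by read length. Periodicity adequate for long ORFs can fail on short ones, so use the best lengths or retitrate the nuclease.
5. Check size selection. A 27 to 36 nt cut discards 21 to 25 nt footprints, which can be enriched near start codons and so on short uORFs. This varies between labs and may be minor, so pilot a 20 to 38 nt cut and see whether periodic short reads add uORF coverage.

The quickest discriminating test is to downsample a comparable published dataset to your usable depth and run your pipeline. A similar shortfall implicates depth, while poor recovery even at full depth implicates the analysis.

Meanwhile, pool libraries for discovery, then quantify per replicate. Save the tissue until a shallow pilot on spare material confirms any protocol change.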